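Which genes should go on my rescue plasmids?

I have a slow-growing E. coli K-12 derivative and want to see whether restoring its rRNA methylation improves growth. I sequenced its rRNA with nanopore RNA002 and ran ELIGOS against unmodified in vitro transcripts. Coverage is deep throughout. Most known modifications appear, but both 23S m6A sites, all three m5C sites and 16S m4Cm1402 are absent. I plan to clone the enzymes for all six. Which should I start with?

Best answer: Start with rlmJ, after checking the evidence. Five of your six absences are expected even in wild type. This workflow normally misses the m5C sites, m4Cm1402 and RlmF's m6A1618, so those are undetermined and give you no reason to clone anything. RlmJ's m6A2030 is normally called, despite having the same chemistry as m6A1618. Its absence suggests reduced methylation.

Results vary between labs, so first confirm that your parental strain, processed identically, gives the A2030 call. Begin with an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune these on known parental sites, and look about five nucleotides to either side.

Then compare error rates around A2030. A rate like the unmodified transcript's supports loss, an intermediate one suggests partial methylation, and a parental one points to a threshold artefact.

If the drop holds, sequence rlmJ and its promoter, and confirm it with SELECT or oligonucleotide mass spectrometry. Your rescue plasmid can then test whether restoring that methyl group also restores growth.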